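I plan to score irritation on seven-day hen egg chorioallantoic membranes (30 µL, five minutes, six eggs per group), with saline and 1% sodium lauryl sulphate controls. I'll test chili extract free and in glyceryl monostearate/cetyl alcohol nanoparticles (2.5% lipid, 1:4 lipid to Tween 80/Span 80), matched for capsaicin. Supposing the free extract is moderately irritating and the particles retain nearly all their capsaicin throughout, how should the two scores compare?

The membrane responds to the capsaicin that reaches it during those five minutes, rather than to the total in the drop. If the particles retain nearly all of theirs, the available concentration will be far below that of the free extract, and there is little time for intact particles to penetrate and break down.

The carrier itself deserves a thought, because your ratio implies about 10% surfactant, which sounds high beside a 1% sodium lauryl sulphate control. However, that control is an anionic detergent that readily denatures proteins and lyses cells. Tween 80 and Span 80 are much milder nonionic surfactants, and some will be tied up at particle surfaces. Glyceryl monostearate and cetyl alcohol are bland, poorly soluble solids. To erase the difference, these ingredients would have to cause moderate vascular injury by themselves within five minutes. Slight reddening is possible, but that much damage is unlikely. Blank particles would only be needed to assign any residual score to carrier or capsaicin.

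A milky dispersion could also hide early bleeding and make the particles look gentler than they are. With only 30 µL spreading into a thin film, it is unlikely to conceal a moderate reaction, and a gentle saline rinse at the end would expose any bleeding underneath.

I'd expect the nanoparticles to score clearly below the free extract, in the non-irritant or at most slightly irritant range and close to saline. On the usual 0–21 scale, that means roughly 0–2, against about 5–9 for the free extract, with sodium lauryl sulphate scoring as a strong irritant. That would support reduced acute irritation through encapsulation, though it wouldn't measure burning sensation or irritation after later release on skin.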